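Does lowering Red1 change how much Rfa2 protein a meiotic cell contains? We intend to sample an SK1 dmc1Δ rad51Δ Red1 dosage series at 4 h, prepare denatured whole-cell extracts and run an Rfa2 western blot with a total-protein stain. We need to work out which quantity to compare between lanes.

Rfa2 clumps cause trouble when the brightness of a spread nucleus is taken to mean resected DNA. This question concerns protein abundance, so every Rfa2 molecule should count, wherever it sat in the cell.

Denaturation brings that protein into one band. Within the linear range, the background-subtracted band signal B is proportional to Rfa2 loaded, and the lane's stain P is proportional to total protein loaded. B/P therefore measures abundance. Divide each strain's B/P by that of the normal-Red1 strain, and compare these ratios across replicate cultures, using the whole band.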